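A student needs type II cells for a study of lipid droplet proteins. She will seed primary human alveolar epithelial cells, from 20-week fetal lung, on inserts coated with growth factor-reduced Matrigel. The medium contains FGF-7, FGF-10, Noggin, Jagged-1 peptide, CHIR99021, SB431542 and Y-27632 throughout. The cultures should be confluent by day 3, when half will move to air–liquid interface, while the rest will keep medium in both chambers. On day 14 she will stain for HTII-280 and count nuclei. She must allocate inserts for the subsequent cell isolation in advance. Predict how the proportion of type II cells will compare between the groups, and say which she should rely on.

The usual expectation is that air exposure favours type II cells, since it supports surfactant production and polarity in conventional cultures. Here, however, identity is already being imposed by the medium. CHIR99021 and the FGFs sustain type II cells, while Noggin and SB431542 block signals that push them towards type I or transitional states. The question is what lifting adds to that support, and what it removes.

Residual TGF-beta in Matrigel is a small concern because its receptor is inhibited and both groups share the coating. Y-27632 alters cell tension and spreading, but it too is shared. Poor oxygen supply under liquid could matter, although cells from a 20-week lung come from a fluid-filled, low-oxygen environment and should tolerate shallow submersion.

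The upper medium does more than keep the cells wet. It is also a second reservoir of growth factors and inhibitors, with direct access to the monolayer. After lifting, everything must arrive through the membrane and Matrigel, whose heparan sulphate binds FGF-10 and Noggin. Basolateral receptors will still be fed, and small molecules should pass readily, so support would be weakened rather than abolished. At the same time, these immature cells face more oxygen and surface tension, which could encourage flattening and differentiation towards type I cells over eleven days. Air might therefore mature the remaining type II cells without making them more common.

The expectation, held with moderate confidence at best, is that submerged cultures will have a similar or higher proportion of HTII-280-positive cells. She should rely on submerged inserts for the isolation and keep enough lifted ones for the comparison. Because that marker does not establish lipid storage maturity, she should check a spare submerged insert for lipid droplets, distinguishing them from lamellar bodies, before harvesting.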